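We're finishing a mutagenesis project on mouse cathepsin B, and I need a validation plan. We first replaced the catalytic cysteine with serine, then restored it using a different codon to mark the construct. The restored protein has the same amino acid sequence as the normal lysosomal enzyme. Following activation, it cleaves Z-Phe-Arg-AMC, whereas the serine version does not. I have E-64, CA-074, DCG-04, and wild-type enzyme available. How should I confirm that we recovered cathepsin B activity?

Use the conventional inhibitor tests and expect your enzyme to pass them. Requiring inhibition is risky when cysteine is put back into a naturally inactive paralog, because its other substitutions may leave it active but poorly inhibited or labeled. Your protein is identical to ordinary mouse cathepsin B, so it has no such substitutions.

1. Activate the restored, serine, and wild-type proteins together by your established procedure. Include a mock activation and substrate blanks.

2. Give aliquots fifteen minutes with 10 µM E-64, 10 µM CA-074, or vehicle in buffer at about pH 5.5 containing 2 mM DTT.

3. Add Z-Phe-Arg-AMC to 25 µM and record initial slopes. After blank subtraction, divide each inhibitor slope by its vehicle slope.

4. For further confirmation, label with DCG-04 and check that E-64 pretreatment removes the band.

Accept recovery if both inhibitors virtually abolish cleavage, as they should for wild type, and the serine and mock samples remain flat. If substantial activity survives only in your restored preparation, investigate a contaminating protease. If wild type also resists, replace the inhibitor stocks and repeat.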